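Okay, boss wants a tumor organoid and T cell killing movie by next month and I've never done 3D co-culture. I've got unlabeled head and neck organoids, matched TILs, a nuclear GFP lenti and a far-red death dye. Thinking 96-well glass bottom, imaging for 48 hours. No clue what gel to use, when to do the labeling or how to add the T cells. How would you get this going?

I'd label the organoids now, then image them on a thin Matrigel bed with TILs added in dilute gel, since T cells enter solid domes poorly.

- This week, dissociate to small clusters and spin with virus and 8 µg/mL polybrene at 600 g for an hour. Rest for 4 hours, embed with Y-27632, then select or sort and expand for two to three weeks.
- Thaw TILs two or three days ahead into IL-2. Overnight interferon gamma on the organoids can improve antigen presentation, but wash it out.
- Coat cold wells with 30 µL of 50% Matrigel and set at 37°C. Add 50 to 100 intact organoids, 50 to 100 µm across.
- Add orange CellTracker-labeled TILs at about five per tumor cell, counting a dissociated spare well. Use 200 µL T cell medium with 2 to 5% Matrigel and death dye, without Y-27632.
- Take short 10x stacks every 15 to 20 minutes at 37°C with CO2 and humidity.

Include organoids alone, TILs alone, a staurosporine death control and ideally MHC class I blockade. If you want to show migration through matrix, embed both in 1.5 mg/mL collagen I instead.

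Pilot next week with unlabeled organoids to check focus, dye toxicity and killing. Matched TILs aren't always reactive, and that leaves time to enrich for responders.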